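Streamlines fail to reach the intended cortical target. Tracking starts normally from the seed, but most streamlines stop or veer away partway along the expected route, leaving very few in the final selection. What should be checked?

First check where the streamlines fail, by overlaying a run without selection regions on the FA map and fibre orientations. A crossing that the model cannot resolve is likeliest.

If they veer at a crossing, use probabilistic tracking with constrained spherical deconvolution. If they stop in white matter, lower the FOD cutoff, say from 0.1 to 0.05, and check for mask holes. Failure at a bend suggests relaxing the angle limit towards 60 degrees, while uniform lengths suggest a length cap. Change one setting at a time, watching for spurious branches.

If they arrive but are rejected, check region registration and extend the target 2 mm into white matter. If orientations look wrong throughout, check for flipped gradients. Failing that, seed from both ends with a midway waypoint.

If front-to-back bundles still divert anterior cingulate streamlines from the insula or ventrolateral prefrontal cortex, try dividing each direction's amplitude in that crossing by its across-subject standard deviation, favouring weak, consistent orientations. This is untested with multi-tissue deconvolution, so check against tracer anatomy.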